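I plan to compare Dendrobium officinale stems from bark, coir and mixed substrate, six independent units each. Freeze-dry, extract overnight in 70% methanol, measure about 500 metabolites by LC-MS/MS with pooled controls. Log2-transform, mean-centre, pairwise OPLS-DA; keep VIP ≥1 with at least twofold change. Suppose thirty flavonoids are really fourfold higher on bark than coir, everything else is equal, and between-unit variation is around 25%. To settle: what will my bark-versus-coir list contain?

Your list should contain all thirty flavonoids, each about fourfold higher on bark, and almost certainly nothing else.

On the log2 scale, 25% variation is a standard deviation of about 0.36. With six units per substrate, the standard error of a difference between means is about 0.21. The flavonoids have a true difference of 2, and the twofold cutoff sits at 1, nearly five standard errors below them and the same distance above the unchanged metabolites. Most of the measured flavonoid changes should fall between roughly threefold and fivefold.

With 500 variables and only twelve samples, could OPLS-DA be fitting noise and handing out meaningless VIP scores? It can separate even random groups at these dimensions, so the score plot alone proves little. For noise to decide the ranking, though, chance differences would have to rival the real ones. Because you mean-centre without scaling to unit variance, each metabolite's predictive weight follows its log2 difference. The squared differences sum to about 120 for the flavonoids and about 20 for the other 470 metabolites together, so the real signal dominates the model.

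VIP scores are normalised to a mean square of one, which puts the flavonoids at roughly 3.5 to 4 on the predictive component, and a typical unchanged metabolite well below 1. A handful of unchanged metabolites may creep past VIP 1, which takes only about a 1.45-fold difference, but they must also reach twofold. The chance of that is roughly one in a million for each, or less than one in a thousand across the panel, assuming approximately normal variation on the log scale.

Run the analysis as planned, and expect the two filters together to return the thirty flavonoids.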